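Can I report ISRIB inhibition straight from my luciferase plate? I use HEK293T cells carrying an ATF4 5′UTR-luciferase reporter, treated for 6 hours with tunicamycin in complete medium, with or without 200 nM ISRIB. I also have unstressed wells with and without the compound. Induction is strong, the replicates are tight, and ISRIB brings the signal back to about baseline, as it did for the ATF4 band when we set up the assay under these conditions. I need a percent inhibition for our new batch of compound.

Yes, you can calculate it from the plate you have.

The time to worry is when a reporter checked under one stress is trusted under another. Under cysteine/methionine starvation, this reporter is weakly induced, and ISRIB can return it to baseline while only partly reducing endogenous ATF4. Your cells received tunicamycin in complete medium. Under that ER stress, 200 nM ISRIB essentially blocks both readouts in HEK293T cells, and your own blot covered the same conditions. The usual analysis applies.

1. Subtract the plate background and average the replicates for each condition.
2. Record the fold induction of tunicamycin over unstressed wells before rescaling anything. Your strong induction and tight replicates give you enough range to measure a block.
3. Look at the wells with ISRIB alone, as you would with any new batch, to confirm that it causes no large unexpected change in basal light output.
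4. Calculate percent inhibition as 100 × (S − I)/(S − U). Here S is the signal with tunicamycin, I is the signal with tunicamycin plus ISRIB, and U is the unstressed vehicle signal. Subtracting U in the denominator makes a return to baseline equal to 100%.
5. Do this for each independent experiment and report the mean and spread. Values slightly above 100% can arise when the treated wells scatter just below baseline.

Describe the result as inhibition of tunicamycin-induced ATF4 reporter activity, and give the cell line, dose and treatment time. A value near 100% shows that the new batch is active at 200 nM. You do not need another blot for this batch check.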